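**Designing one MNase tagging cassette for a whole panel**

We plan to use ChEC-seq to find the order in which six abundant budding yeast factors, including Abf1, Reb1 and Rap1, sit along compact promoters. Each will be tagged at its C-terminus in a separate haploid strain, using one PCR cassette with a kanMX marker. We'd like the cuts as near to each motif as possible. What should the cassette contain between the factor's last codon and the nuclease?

**Best answer**

You're fitting one connector to proteins of different shapes. How far an attached enzyme ranges depends on where its host's chain ends and how freely that end moves. A mobile end can swamp any saving in connector length, while an end held far from the substrate may need all the length you can supply.

A minimal cassette would therefore affect your panel unevenly. With eight residues in place of 33, Abf1 and Reb1 cut essentially as before, but Rap1 gives no detectable cleavage. The probable reason is its C-terminal domain, predicted to lie above the DNA-binding domains. You would gain no sharpness for two factors and lose the third from your promoter maps. The other three can't be predicted from so few examples.

Use the established linker of about 33 residues, followed by mature MNase, residues 83–231. Its triple FLAG and cloning residues supply reach, so keep them even if you never run a blot. This is a tested default, and intermediate lengths are untested. Verify calcium-dependent smearing of genomic DNA in every strain by about 2.5 minutes. To get positions, average each factor's cuts around its strong, isolated, identically oriented motifs, and use those offsets to work back from cuts to sites in the crowded promoters.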